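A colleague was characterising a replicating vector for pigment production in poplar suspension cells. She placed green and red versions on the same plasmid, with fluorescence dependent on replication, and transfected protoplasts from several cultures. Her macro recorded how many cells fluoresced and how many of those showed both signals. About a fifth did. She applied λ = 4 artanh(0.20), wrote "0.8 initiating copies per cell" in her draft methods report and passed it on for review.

The arithmetic is correct, but 0.8 should be labelled a lower bound. The formula presumes that green and red initiate equally often, whereas her plasmid ensures only that they enter together. If one colour supplied 15% of founders, the same fifth of double-positive cells would imply about 1.6. Her macro discards the information that distinguishes these cases.

No new transfection is needed to recover it. She should rerun the saved images, keeping green-only (G), red-only (R) and double (B) totals for each culture. The green mean is ln(1 + B/R), the red mean is ln(1 + B/G), and λ is the two added together. Dividing the green mean by λ gives its share. Comparing all green cells with all red cells would make any skew look too mild.

The revised report should state the shares, λ and the average among fluorescent cells, λ/(1 − exp(−λ)), with intervals from resampling whole cultures. It should also say that the estimate assumes independent Poisson initiation without transfer between cells, and covers only detectable lineages.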